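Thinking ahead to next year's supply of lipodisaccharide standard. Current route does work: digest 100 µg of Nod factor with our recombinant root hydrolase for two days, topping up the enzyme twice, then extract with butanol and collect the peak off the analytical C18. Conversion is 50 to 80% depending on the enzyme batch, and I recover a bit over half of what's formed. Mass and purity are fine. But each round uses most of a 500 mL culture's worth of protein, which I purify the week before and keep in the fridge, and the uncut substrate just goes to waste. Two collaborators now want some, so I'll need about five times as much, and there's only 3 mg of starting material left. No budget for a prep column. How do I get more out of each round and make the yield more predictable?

I'd recycle the uncut substrate and replace the butanol step first, then standardise the enzyme. You currently collect roughly 30 to 45% of the theoretical yield, so even five unchanged rounds would use only 0.5 mg of your stock.

1. Collect the uncut peak in every HPLC run, dry it and redigest it.
2. Load the digest onto a conditioned C18 cartridge, wash with water and elute with methanol. Keep all fractions until you've checked recovery. Without cartridges, extract three times with butanol and pool.
3. Limit losses on surfaces by drying in glass and rinsing the walls with 50% acetonitrile, diluting before injection.
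4. Make one pooled enzyme batch and snap-freeze single-use aliquots in 10 to 20% glycerol, since fridge storage may explain the variability. Test a thawed aliquot first, and use fresh enzyme if it freezes badly.
5. Run pilots with 2 to 5 µg of substrate, comparing three enzyme doses at 25 and 30 °C, with and without 0.1 mg/mL BSA. Sample at 4, 24 and 48 hours, then scale the most economical condition at the same concentrations, dosing by measured activity.

You don't need a prep column, as a 4.6 mm C18 should handle 50 to 100 µg per injection. Prove the method on 100 µg, then digest about 300 µg and store the product in dried aliquots at −20 °C.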